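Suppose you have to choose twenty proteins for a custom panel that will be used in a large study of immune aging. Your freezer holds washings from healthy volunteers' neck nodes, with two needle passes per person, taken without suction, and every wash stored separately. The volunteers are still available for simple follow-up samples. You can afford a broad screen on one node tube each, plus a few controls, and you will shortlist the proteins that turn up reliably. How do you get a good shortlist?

Your shortlist depends on which tube you thaw, so take the first wash of the second pass, even if it is pink. Washing dilutes the sample about a hundredfold, and the cleaner-looking first pass tends to recover protein poorly and unevenly, making good candidates seem unreliable. Check carryover with an identical needle of finger-prick blood, washed into the same volume, and favor proteins detected only in the aspirate. The evidence here is slim, so compare both passes in a few donors for richness and consistency before ordering your panel.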